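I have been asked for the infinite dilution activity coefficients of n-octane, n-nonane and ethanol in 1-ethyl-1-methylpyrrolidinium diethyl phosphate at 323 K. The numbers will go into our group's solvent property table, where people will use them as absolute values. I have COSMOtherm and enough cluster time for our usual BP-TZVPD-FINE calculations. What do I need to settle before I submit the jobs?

I should start with BP-SVP-AM1 for the alkanes and keep FINE for ethanol. In this liquid, FINE puts such alkanes about ten times too high, while the cheapest level lands nearest, though on the low side. Results differ between labs, so I will run both, plus BP-TZVP, against measured values for two or three alkanes and two small alcohols, all on the ion-pair mole-fraction basis. For each family, my table will use whichever level gives the smallest root mean square of ln(predicted/measured).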